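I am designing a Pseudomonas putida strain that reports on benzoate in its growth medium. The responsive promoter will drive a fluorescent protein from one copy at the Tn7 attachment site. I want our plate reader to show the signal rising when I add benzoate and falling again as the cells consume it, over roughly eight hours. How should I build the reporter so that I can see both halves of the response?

Most people would take a fast degradation tag, AAV or LVA, from a plasmid that works and integrate that construct. Success on a plasmid does not guarantee a signal from one copy, though. In one Salmonella strain at least, reporters with either tag are visible on plasmids but undetectable by plate reader from the chromosome, even behind a strong promoter. If your strain did the same, it would seem to ignore benzoate.

Start with mNeonGreen carrying the slower ASV tag. In Salmonella, this costs a little under half the brightness, and the signal halves within about an hour after translation stops. The loss with faster tags has not been shown in P. putida, and labs get differing results, so test your own strain as follows.

1. Build untagged, ASV and AAV versions with your benzoate promoter at the Tn7 site.
2. Grow three independent cultures of each with benzoate, and read them beside nonfluorescent cells in the same medium.
3. Confirm that the untagged version is clearly visible. Until it is, a dark tagged strain tells you nothing about its tag.
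4. Stop translation. One workable recipe in Salmonella is 10 µg/ml chloramphenicol plus 50 µg/ml spectinomycin. P. putida often tolerates chloramphenicol, so confirm that your drugs and doses work in it.
5. Read fluorescence and OD600 every 10 minutes for three hours.
6. Subtract background, normalize to OD600, and divide each tagged value by the untagged value at the same time. Follow this ratio, because some proteins keep brightening after synthesis stops, which can hide decay.

If AAV is clearly visible, take whichever tag decays at a rate that suits your eight-hour experiment. If neither tagged version is usable, move the reporter to a plasmid. If AAV is dark while ASV is visible and fades fast enough, build your benzoate sensor with ASV.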